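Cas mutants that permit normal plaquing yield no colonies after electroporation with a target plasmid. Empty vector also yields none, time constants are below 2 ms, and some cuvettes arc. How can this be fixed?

The electroporation itself is failing, almost certainly because there is too much salt in the cells or DNA. Arcing and time constants below 2 ms indicate a conductive sample, and with no empty vector colonies, these plates say nothing about your Cas mutants.

To find the source, pulse cold 10% glycerol alone, cells alone, and cells with DNA in fresh cuvettes. A clean sample should give about 4.5 to 5 ms.

- If cells alone give a short pulse, they need more washing, which is my best bet since both plasmids fail. Assuming E. coli, harvest at an OD600 of 0.4 to 0.6 and wash three or four times in ice-cold water or 10% glycerol, using at least half the culture volume for the first two washes. Remove all the supernatant each time, and finish in 10% glycerol at about 1/200 of the starting volume. Dilute the suspension twofold if it still arcs.
- If the pulse shortens only with DNA, use 1 µl or less per 40 to 50 µl of cells. Column-purify it into water or drop-dialyze for 20 to 30 minutes. Diluting a miniprep in water is often enough, as you only need 1 to 10 ng.
- If glycerol alone fails, remake it with ultrapure water and check the instrument. Use 25 µF and 200 Ω, with 1.8 kV for a 1 mm gap or 2.5 kV for 2 mm.

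Chill the cuvettes, dry the outside and tap out bubbles. Add 1 ml of SOC immediately after the pulse, recover for an hour at 37 °C, and discard any sample that arcs.

Before repeating the whole panel, confirm that empty vector gives plenty of colonies in one strain. If pulses are normal but plates stay blank, check the antibiotic and plasmid compatibility. Calcium chloride transformation is a good fallback, since it tolerates salt and is efficient enough for intact plasmids. Once it works, mutants that truly lack interference should give similar counts with target and empty vector.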